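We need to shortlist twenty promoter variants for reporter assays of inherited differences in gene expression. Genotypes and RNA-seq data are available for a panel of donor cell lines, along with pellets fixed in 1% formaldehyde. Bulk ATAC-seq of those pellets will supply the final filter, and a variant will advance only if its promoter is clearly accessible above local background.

The shortlist depends on promoter contrast, so libraries will be tagmented at 55 °C for 30 minutes. Heating beyond the standard 37 °C reduces that contrast in native chromatin but increases it by around 50% in fixed chromatin. Defaulting to 37 °C could therefore exclude good candidates in weakly open promoters. Since this behaviour is not established across cell lines, we will verify start-site enrichment at each temperature before processing all donors identically. The budget will cover additional mitochondrial reads. Marginally reduced enhancer coverage does not affect our filter.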